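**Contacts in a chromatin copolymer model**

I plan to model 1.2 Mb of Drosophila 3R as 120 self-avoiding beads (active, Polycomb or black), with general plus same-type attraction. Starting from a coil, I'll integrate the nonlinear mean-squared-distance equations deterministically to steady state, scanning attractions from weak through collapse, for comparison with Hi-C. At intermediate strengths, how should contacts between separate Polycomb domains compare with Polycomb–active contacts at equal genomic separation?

There may be no single answer at intermediate strengths. Polycomb–Polycomb contacts should generally be favoured, but the same parameters can give either strong enrichment over Polycomb–active contacts or very little, depending on the starting conformation.

Same-type attraction first compacts each domain internally. Joining distant domains gains further contact energy but costs loop entropy. In your nonlinear equations, closer beads attract more effectively, which draws them closer still. This feedback can make both the separated and the joined arrangements stable between the coil and fully microphase-separated regimes.

Deterministic integration cannot hop between those solutions. Starting from a coil will tend to leave you with compact but separate domains, so you could miss the long-range Polycomb contacts and wrongly reject parameters that support them.

Repeat each parameter set from coil, globule and microphase-separated starts, and sweep the attractions both upward and downward. Where solutions differ, compare Hi-C with a mixture of them, since it averages over many cells. Stochastic simulations can estimate their weights.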